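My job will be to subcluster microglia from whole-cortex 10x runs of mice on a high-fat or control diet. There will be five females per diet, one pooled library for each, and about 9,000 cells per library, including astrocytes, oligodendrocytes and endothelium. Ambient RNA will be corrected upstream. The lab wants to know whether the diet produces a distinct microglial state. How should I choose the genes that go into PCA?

Diet and library will divide these cells along exactly the same line. When a treatment coincides with a processing batch, the quirks of that batch look like responses, and picking the most variable measurements can favour them. I could end up naming a diet-induced state that only records which library the microglia came from.

The other cells give me a way in. A library quirk should appear in endothelium and astrocytes too, so I need to look before I discard them. Diet acts on the whole animal, though, so I can't condemn every shared change.

I'll start with mitochondrial, ribosomal, sex and dissociation genes, then add Gm42418, Malat1, Cmss1 and Cdk8. Nothing in the last two names would warn me, but in mouse droplet data they can climb across all the cell types of one library and distort subclusters. The evidence is observational, but leaving them out of PCA costs me little.

Before subsetting, I'll compare the two libraries within every major type and list genes with an absolute log2 fold change above 1, in the same direction throughout. A coordinated inflammatory program stays. A few unconnected genes join the exclusions, which come out of the variable features but remain in the count matrix. I'll cluster with and without them, trust only states that keep coherent markers, and mark the same genes as doubtful in the differential expression table.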